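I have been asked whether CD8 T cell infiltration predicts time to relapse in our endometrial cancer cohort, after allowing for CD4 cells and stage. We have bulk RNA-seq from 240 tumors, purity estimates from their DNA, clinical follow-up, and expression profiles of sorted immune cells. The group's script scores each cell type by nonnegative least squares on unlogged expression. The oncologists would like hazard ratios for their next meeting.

Both of my predictors will come from an unlogged squared-error fit to two similar references. A residual ten times larger counts a hundred times more, so one enormously expressed gene can decide how a tumor's T cell signal is divided. CD8 gains what CD4 loses. If that gene also tracks relapse, I could credit its effect to CD8 cells. The survival model has to wait.

First I'll keep signature genes that fall with purity (r ≤ -0.2, P ≤ 0.05) and batch-correct tumors and references together. I need median profiles from at least ten samples per cell type, keeping only one of any types correlated at 0.9 or above. After dropping the union of each profile's top 1% of signature genes, I'll minimize Σ_g (Y_g − Σ_c f_c X_gc)² with f_c ≥ 0, where Y is tumor expression and X is reference expression for gene g and cell type c.

That trimming misses genes that are extreme only in tumors, so the decisive work comes next:

1. I'll calculate the Pearson correlation between CD4 and CD8 scores across patients.
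2. If r ≤ -0.3, I'll find each tumor's most expressed remaining signature gene.
3. I'll remove the union of those genes from every tumor and the reference, then refit.
4. I'll repeat until r exceeds -0.3 and put the refitted scores into the survival model.

The oncologists should see the deleted genes and both correlations. My stopping rule selects the last value, so it validates nothing. The cutoff is a heuristic with no demonstrated accuracy gain against cell counts, so I'll check that few genes went, that distinguishing markers survived, and that subset staining agrees. An inverse relationship confirmed by staining should stay.

If the anticorrelation persists or the markers run out, I'll model combined T cells. Either way, the hazard ratios will describe relative abundance within this cancer.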